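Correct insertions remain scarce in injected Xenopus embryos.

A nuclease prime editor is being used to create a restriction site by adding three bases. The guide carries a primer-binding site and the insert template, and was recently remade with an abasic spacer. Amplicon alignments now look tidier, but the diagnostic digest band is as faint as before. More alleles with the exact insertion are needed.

The spacer may be preventing scaffold read-through without producing extra exact alleles, as happens in zebrafish embryos. Check by dividing exact reads by total reads, since excluding unedited reads can make an unchanged yield look better. To raise yield, redesign the guide with a homology template of about 13 nt immediately after the scaffold, so the new strand can anneal beyond the break. Zebrafish gain severalfold from this, though few loci are characterised. Verify it in frogs by sequencing around ten single embryos for each design.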